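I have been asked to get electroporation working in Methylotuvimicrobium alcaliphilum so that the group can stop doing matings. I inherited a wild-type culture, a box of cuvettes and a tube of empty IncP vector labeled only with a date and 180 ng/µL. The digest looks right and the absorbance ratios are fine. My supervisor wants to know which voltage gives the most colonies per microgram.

Before choosing voltages, I need to know which E. coli made this DNA. Plasmid lacking Dcm methylation, or both Dam and Dcm methylation, can give no transformants in this species, so I could waste the whole series. The label doesn't say, so I'll remake it in Dam⁺ Dcm⁺ TOP10 and use that batch throughout. The evidence is limited, but a parallel JM110 preparation would let me check. If yields stay poor, I'll consider cells cured of the native plasmid, which may hinder IncP vectors even in matings.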